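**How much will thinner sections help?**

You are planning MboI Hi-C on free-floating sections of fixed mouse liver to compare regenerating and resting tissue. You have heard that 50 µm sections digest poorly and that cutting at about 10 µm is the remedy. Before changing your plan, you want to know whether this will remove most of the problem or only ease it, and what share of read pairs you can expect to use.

**Expect thin sections to solve the digestion problem caused by thickness.** For this tissue and enzyme, 8–10 µm works with the preparation below. Whole sections give roughly two-thirds to nine-tenths valid pairs after deduplication, and liver falls toward the upper end. Some invalid pairs will therefore remain.

The reason thick sections fail is unsettled. The enzyme may diffuse poorly, SDS may open the tissue insufficiently, or there may be too little enzyme for the chromatin. Do not count on extra enzyme as an equivalent remedy.

**Follow the complete preparation.**

1. Immerse small blocks in 1% paraformaldehyde for 4 h at 17°C, and stop fixation with glycine. With less than 3 h, liver stays too soft for good sectioning.
2. Section at 8–10 µm on a vibratome in ice-cold PBS.
3. Keep the sections on ice for 20 min in lysis buffer containing 0.2% Tween-20.
4. Heat them at 65°C in 1.2% SDS for one full hour. They will withstand it, and a briefer treatment reduces digestion.
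5. Incubate in 1% Triton X-100 for 15 min at 37°C.
6. Leave them with MboI overnight at 37°C.
7. Allow 2 h at 37°C for biotin fill-in and 8 h at 25°C for ligation. In combination, these longer times make ligation better.
8. Do any staining and microdissection last.

**Judge the result with MboI.** Compare de-crosslinked DNA from the digest with an undigested control, and look for a sharp high-molecular-weight band after ligation. Micrococcal nuclease cannot show whether thinning helped, because it already works well at 50 µm.

**Allow for cut nuclei.** Thin sections slice through nuclei, and keeping most of them whole still takes thicker tissue. A bulk comparison of regenerating and resting liver does not require whole nuclei, so switch both groups to 8–10 µm.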